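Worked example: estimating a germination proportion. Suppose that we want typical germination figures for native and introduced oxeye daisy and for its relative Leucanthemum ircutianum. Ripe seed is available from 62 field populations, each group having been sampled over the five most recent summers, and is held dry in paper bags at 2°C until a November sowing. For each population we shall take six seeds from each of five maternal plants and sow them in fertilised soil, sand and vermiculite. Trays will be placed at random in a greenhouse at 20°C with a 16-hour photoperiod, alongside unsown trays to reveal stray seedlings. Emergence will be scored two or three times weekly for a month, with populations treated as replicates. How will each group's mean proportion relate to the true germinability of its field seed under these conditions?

Let's start with what separates the seed we sow from the seed that left the field. It has spent anywhere from a few months to just over four years in storage, so we should ask whether the older batches have died off. Every group spans the same five summers, which helps the comparison, but a shared loss would still lower all three absolute proportions. We therefore need ageing itself to be small.

Oxeye daisy has desiccation-tolerant, long-lived seed, and we would expect its close relative to behave similarly. Ripe seed kept dry at 2°C ages slowly. To pull a group mean down by ten points, with collections spread evenly over the years, the oldest batches would have to lose roughly twenty points or more. That would be plausible in warm or damp storage, but here a few points at most is a more reasonable rough estimate. A spurious group difference would further require unequal ageing rates or a lopsided spread of collection years, acting on that already small loss.

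We are also counting emergence as a stand-in for germination, so we miss any seed that stays dormant or dies before its seedling shows. These daisies have little dormancy and normally come up within a week or two in moist, lit conditions at 20°C. With ordinary shallow sowing, a month of frequent scoring should catch nearly all of them. The unsown trays cover the opposite error of counting strays.

So we should expect each group's mean to be a good estimate of its field seed's germinability under these conditions, perhaps a few points low, with no material distortion between groups from storage. Thirty seeds give a rough figure for any one population, but averaging over about twenty populations leaves a seed-sampling standard error of roughly two points, with real variation among populations adding to that. We can proceed as planned.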